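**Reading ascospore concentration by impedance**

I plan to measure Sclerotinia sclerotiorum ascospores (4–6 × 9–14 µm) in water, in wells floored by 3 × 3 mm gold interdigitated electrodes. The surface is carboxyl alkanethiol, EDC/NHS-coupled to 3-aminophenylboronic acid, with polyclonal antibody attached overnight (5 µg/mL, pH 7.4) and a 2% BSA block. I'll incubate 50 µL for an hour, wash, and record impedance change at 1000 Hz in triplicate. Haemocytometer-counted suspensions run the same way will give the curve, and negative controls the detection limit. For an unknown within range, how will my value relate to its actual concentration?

Your value should match the actual concentration, within the scatter of your replicates and the uncertainty of the haemocytometer counts.

The electrode may well retain only a fraction of the spores, but your standards go through the same volume, surface, incubation and wash, so that fraction is already built into the curve. If, say, only a tenth stay bound at a given concentration, a standard and an unknown at that concentration both leave a tenth and give the same impedance change. A bias would require capture to differ between them, and here both are the same kind of spore in water. Delivery to the surface is also favourable, since spores this size settle at very roughly a few micrometres per second, covering several millimetres in your hour.

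Incomplete capture costs sensitivity, which your measured detection limit already reflects. For an unknown within range, average the triplicate impedance changes at 1000 Hz and read the concentration directly from the curve, with no correction for capture efficiency.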